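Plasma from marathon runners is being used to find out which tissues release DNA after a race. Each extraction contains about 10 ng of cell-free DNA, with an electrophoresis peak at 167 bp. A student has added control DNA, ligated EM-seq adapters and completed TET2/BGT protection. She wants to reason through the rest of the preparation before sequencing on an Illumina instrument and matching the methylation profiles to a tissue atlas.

A strand contributes to an amplified library only if it remains continuous from one adapter to the other. APOBEC also needs single-stranded DNA, so denaturation must separate the strands while leaving them whole.

Suppose that heating introduces an average of b breaks per nucleotide, scattered independently. A strand of n nucleotides then carries bn breaks on average, and the Poisson probability of having none is S = exp(−bn). For two lengths treated alike, it follows that S₂ = S₁^(n₂/n₁).

For a few nanograms of 5–10 kb DNA, this loss can matter. That is the rationale for denaturing such material at 80 °C in about 67% formamide: the solvent lowers the melting temperature, and the milder heating probably preserves more templates.

These plasma fragments, however, are 167 bp long, or under 300 bases with adapters. Even if heating hypothetically broke half of all 8 kb strands, survival here would be at least 0.5^(300/8000), or about 97%. There is almost nothing to win back, and no benefit of the altered conditions has been shown for short-read libraries. The student should use the ordinary procedure.

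1. Clean up the protected DNA with beads and collect 16 µL of eluate.
2. Add 4 µL formamide, which makes 20% in 20 µL.
3. Incubate at 85 °C for 10 minutes in a preheated cycler, then place the tube on ice immediately.
4. Add the kit's deamination reagents and incubate as its manual directs.
5. Purify the DNA and amplify it with the supplied uracil-tolerant polymerase and index primers, using the cycle number recommended for 10 ng.
6. Perform the normal bead cleanup, check library size and concentration, and sequence.
7. Confirm that the unmethylated control was converted and the methylated control was protected.
8. Align the reads, handle duplicates, call CpG methylation and fit the profiles to the atlas to estimate each tissue's contribution.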